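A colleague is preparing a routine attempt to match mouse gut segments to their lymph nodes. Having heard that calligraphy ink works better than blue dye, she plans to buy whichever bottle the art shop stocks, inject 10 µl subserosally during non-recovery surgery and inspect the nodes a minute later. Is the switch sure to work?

No, not with an arbitrary bottle. She is right to drop the blue dyes, which spread too far to separate segments. AMI black Chinese calligraphy ink stays confined in mouse gut and marks one or two nodes in seconds, while Pelikan India ink fails to drain visibly. Because this rests on watching one product of each kind, the advantage may belong to the brand and not to calligraphy inks generally. She should buy AMI, inject her 10 µl so that a pocket forms, and keep the 1-minute reading.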